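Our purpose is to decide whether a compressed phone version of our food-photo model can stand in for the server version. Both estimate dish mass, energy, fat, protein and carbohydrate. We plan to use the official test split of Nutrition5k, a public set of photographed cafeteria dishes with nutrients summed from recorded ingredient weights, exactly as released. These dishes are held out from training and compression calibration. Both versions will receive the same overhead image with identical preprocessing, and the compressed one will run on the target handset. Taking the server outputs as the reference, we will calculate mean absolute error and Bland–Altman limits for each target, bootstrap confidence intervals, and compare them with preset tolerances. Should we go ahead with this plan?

Nutrient totals summed from recorded ingredient weights can contain entry mistakes, so does using the split exactly as released put this comparison in danger? Each difference here is the phone prediction minus the server prediction for the same photograph. The recorded value never enters that subtraction, and even an absurd label would change neither the mean absolute error nor the limits of agreement. The server could itself be wrong about a dish, but the question is whether the phone can replace it, which makes its output the appropriate reference.

Could the agreement be artificially good? That might happen if compression were tuned on the test images, or if a desktop simulation concealed the handset's rounding behavior. Here the dishes are excluded from both training and calibration, and the compressed model runs on the actual device. With identical images and preprocessing, the remaining differences come from compression and execution, exactly what needs measuring.

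Is there enough information for useful limits? The overhead test images number about five hundred. For roughly normal differences, the standard error of a Bland–Altman limit is the standard deviation times the square root of three over the sample size, or about 0.08 standard deviations. Some images show the same plate as ingredients are added, which reduces their independence. Yet even cutting the effective sample to a third raises that figure only to about 0.13, a small change beside limits lying nearly two standard deviations from the mean.

Might a good average conceal poor agreement? Opposite errors cancel in the mean bias, but they cannot cancel in the absolute error, and the Bland–Altman plots will display outliers and any widening with portion size. Each target is judged separately against a tolerance fixed beforehand, so good mass estimates cannot hide poor fat estimates.

I am confident that this design answers the substitution question being asked. Go ahead as planned.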